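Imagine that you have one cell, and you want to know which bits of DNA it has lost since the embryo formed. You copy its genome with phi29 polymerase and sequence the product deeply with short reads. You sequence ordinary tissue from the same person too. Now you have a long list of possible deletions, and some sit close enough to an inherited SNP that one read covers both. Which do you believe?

That SNP tells you which chromosome copy each read came from. A chimera made in the tube leaves intact molecules from the same copy, whereas a real deletion should leave none. So you will be tempted to throw out a candidate at the first reference read.

Do that, and expect to lose about three real deletions in ten. Aligners misplace and mis-clip reads, making them look intact. Forgive one such read on the deleted copy. Two means rejection, and so does even one deletion read on the other copy.

How do we pay for that generosity? Remove inherited events, then take each support count c, starting at two. Divide the candidates with that support by the positions with that many phaseable reads. True events give you a flat line, and errors give you a falling curve, so fit k1 + k2·exp(−k3(c−2)), keeping all three parameters nonnegative. Put your cutoff at the first count where the falling term, summed from there upward, contributes under a tenth of the total. Repeat for every cell, and drop any that will not fit or decay.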